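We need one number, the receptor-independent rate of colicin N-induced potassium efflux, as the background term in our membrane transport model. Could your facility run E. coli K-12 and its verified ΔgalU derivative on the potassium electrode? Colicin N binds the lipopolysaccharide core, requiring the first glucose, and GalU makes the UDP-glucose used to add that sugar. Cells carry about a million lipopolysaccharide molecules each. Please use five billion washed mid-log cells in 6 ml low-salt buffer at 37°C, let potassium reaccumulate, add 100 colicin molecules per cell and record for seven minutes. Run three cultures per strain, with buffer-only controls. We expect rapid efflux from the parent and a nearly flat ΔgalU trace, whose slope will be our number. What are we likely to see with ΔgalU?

The experiment supplies 5 × 10¹¹ colicin molecules in 6 ml, or about 0.14 nM. Each must bind a cell, cross the outer membrane and form a pore before potassium reaches the electrode. Spontaneous leakage and electrode drift are covered by the buffer-only controls, and the reaccumulation phase will show whether the mutant can load potassium. The remaining question is whether colicin reaching a ΔgalU cell really finds no receptor.

Deleting galU removes the main source of UDP-glucose, but leaves WaaG, the transferase that adds the first glucose. Any UDP-glucose made by another route can therefore still enter the core. K-12 retains related enzymes, including the GalU homologue GalF, so a small residual supply is plausible. Verifying the deletion does not exclude it.

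The amount needed is very small. A million lipopolysaccharide molecules per cell outnumber the colicin by ten thousand to one. If just 1% carried the glucose, each cell would have 10,000 receptors, or 100 per added colicin. Even 0.1%, easily missed on a gel, would leave a tenfold excess. Binding could be slower, depending on affinity, but it need not be complete. A single open channel passing roughly a million ions per second can drain much of a cell's pool of about 10⁸ potassium ions within minutes. A few successful entries per cell could thus give a large signal in seven minutes, and the response need not fall in proportion to receptor number.

The ΔgalU trace is therefore likely to show substantial efflux, possibly delayed or slower than the parent's, rather than a nearly flat line. The residual glucosylation is unmeasured, so the exact rate cannot be predicted. Even a shallow slope could be receptor-mediated, and neither replication nor buffer subtraction would separate that contribution from true background.

Removing the transferase closes this route whatever the source of UDP-glucose. However, core truncation can also lower OmpF, which colicin N needs for entry, and so depress the rate for a second reason.

The ΔgalU slope should not be used as the background term. The plan should instead be run with a verified ΔwaaG strain, taking its buffer-corrected slope as the estimate after checking that its OmpF level is comparable to the parent's.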